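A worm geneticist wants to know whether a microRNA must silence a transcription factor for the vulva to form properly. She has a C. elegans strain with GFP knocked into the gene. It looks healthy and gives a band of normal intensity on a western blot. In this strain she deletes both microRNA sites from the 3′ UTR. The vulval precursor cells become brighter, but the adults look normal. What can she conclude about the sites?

Fluorescence reports how much protein is present, whereas a phenotype depends on how much work that protein does.

Let normal abundance be 1, the fold increase after deletion be F, and the fusion's activity per molecule, relative to native protein, be a. Total activity is then roughly F in an untagged mutant and a × F in a tagged one. Suppose defects begin above a threshold T. Whenever a × F < T < F, only the untagged mutant shows them.

Her checks leave this possibility open. The blot does not measure a, and healthy parents show only that a suffices for ordinary development.

She therefore needs the tag to find F, and the native protein to learn whether F exceeds T. She should inject untagged worms to make the identical deletion, keeping both parents as controls. F is tagged mutant fluorescence divided by tagged parent fluorescence, both background-subtracted and matched for stage and cell type. After confirming similar mRNA changes by RT-qPCR, she should grade vulval defects in all four strains and draw her conclusion from the untagged pair. How often tags hide defects is unknown, but milder defects in her tagged mutant would point to it here.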